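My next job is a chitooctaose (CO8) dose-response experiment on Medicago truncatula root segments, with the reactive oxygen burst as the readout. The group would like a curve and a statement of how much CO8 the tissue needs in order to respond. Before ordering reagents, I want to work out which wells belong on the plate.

The standard method treats each well's dose as constant, and with roots I can't assume that. Medicago lateral roots take about half the CO8 out of solution in 10 minutes, probably through chitinases. My segments may work at another rate, so my axis will say "starting concentration".

Acetazolamide partly prevents that loss, and it strengthens the burst of primary root segments at 1 µM CO8. I'll need a 30-minute pretreatment at 1 mM, the same concentration during elicitation, and parallel 0.1% DMSO wells with solvent matched.

The drug could also just make roots more excitable. My first plate will therefore hold clear but submaximal doses of CO8 and flg22, along with blanks and tissue-free peroxide wells, all with and without drug at the same pH. If flg22 or peroxide readings shift, I won't use it to estimate sensitivity. If nothing shifts, I'll drop it. If CO8 alone gains, protection is the better explanation, and I'll run the whole series both ways and present the curves together.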